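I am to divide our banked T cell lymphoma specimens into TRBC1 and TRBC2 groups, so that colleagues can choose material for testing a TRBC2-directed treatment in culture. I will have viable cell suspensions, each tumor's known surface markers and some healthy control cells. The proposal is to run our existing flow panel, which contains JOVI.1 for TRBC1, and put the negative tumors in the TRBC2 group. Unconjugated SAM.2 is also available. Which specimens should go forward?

These are tumors, and some T cell tumors stain for neither chain. Calling every TRBC1-negative specimen TRBC2+ could hand my colleagues cells with no detectable target and make their treatment look ineffective. TRBC1 alone also gives spurious dim subsets, in roughly a quarter of specimens with some clinical panels. Dual staining resolves those. Inference from TRBC1 is a fallback for healthy cells with two clean peaks, so I can't use it here.

Nor can I add SAM.2 and simply trust its negatives. With indirect staining of healthy cells, it scores fewer positives than JX1.1. Results differ between labs, and that ranking isn't established in patient samples, so I have to check both kinds of material.

1. I'll combine anti-TRBC2 with JOVI.1, verifying that the rest of the panel leaves the JOVI.1 signal intact and that any secondary binds only its own primary.
2. I'll begin with several healthy controls, gated on live, single CD3+TCRγδ− cells. I need two well-separated populations and few cells with both stains or neither.
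3. If many cells have neither while TRBC1 is clear, I'll suspect missed TRBC2+ cells, compare clones and keep the best separator. Normalizing to single positives would hide the gap and leave bias. If SAM.2 is all I can get, I can try titrating it, but it must then pass the same check.
4. I'll validate the chosen pair on banked specimens too, looking at residual normal T cells where they are present.
5. I'll identify each tumor by its known markers, taking care not to gate away one that has lost CD3, and read both chains. Double negatives will stay in the denominator of every percentage.

Tumors that stain for neither chain will be listed as unassigned. I'll send forward as TRBC2+ only those that stain directly for TRBC2, and not TRBC1, in the validated panel.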